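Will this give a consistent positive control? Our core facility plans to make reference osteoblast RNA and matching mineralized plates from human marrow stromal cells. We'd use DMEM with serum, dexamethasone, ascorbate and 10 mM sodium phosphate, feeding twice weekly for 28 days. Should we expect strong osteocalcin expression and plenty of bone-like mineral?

Best answer: You've picked a high dose without trying a middle one. Output often rises and then falls as side effects catch up. Lysine hydrochloride, for example, develops colour with glutaraldehyde more slowly in large excess, probably owing to its salt.

For you, the excess is phosphate. At 10 mM added, osteocalcin and osteopontin tend to fall, and the mineral's calcium-to-phosphate ratio can sink to about 1, against bone's 1.63. Your standard could be weak RNA paired with handsome precipitate.

Add 3 mM sodium phosphate instead, diluting a 0.3 M, pH 7.4 stock 1:100. Don't switch to β-glycerophosphate, whose release varies with donor, culture age and feeding, and can carry marker expression with it. This hasn't held uniformly across labs, so compare both doses before banking anything. Extract spare layers in 1 M hydrochloric acid and run colorimetric calcium and phosphate assays. A molar ratio far below 1.63 warns of precipitation that stains and infrared spectra can miss.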